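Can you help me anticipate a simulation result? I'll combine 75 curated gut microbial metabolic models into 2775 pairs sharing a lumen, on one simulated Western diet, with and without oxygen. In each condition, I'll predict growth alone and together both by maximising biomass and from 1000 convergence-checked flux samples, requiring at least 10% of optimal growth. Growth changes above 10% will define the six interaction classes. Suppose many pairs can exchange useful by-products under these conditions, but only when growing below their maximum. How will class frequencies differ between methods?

Biomass maximisation selects a point at the edge of the feasible flux space, where limiting nutrients are committed to growth. Exchanges that require either partner to give up growth are largely excluded, unless they raise the combined objective. Two organisms drawing on one lumen therefore often compete, or one gains at the other's expense. Sampling with a 10% growth floor explores the interior of that space, where growth is typically well below maximum and spare resources can leave as by-products for a partner to use. Each method classifies a pair against its own predictions for growth alone, so slower growth under sampling does not itself count as harm.

One might wonder whether the Western diet could produce the difference, since nutrient supply strongly affects competition and cross-feeding. But both methods receive the same models and the same diet within each oxygen condition, so diet cannot be what differs between them. It could hide a method effect if it left no useful exchanges available, and you have specified that those exchanges are possible under these conditions. The diet helps set the exact percentages without confounding the comparison.

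I would therefore expect sampling to shift the frequencies towards positive interactions, particularly mutualism, and probably commensalism where only one partner's gain exceeds 10%. Maximisation should give a larger combined share of the negative classes, namely competition, amensalism and parasitism. Those three need not all fall under sampling, because a competing pair in which one member begins to benefit becomes parasitic. Neutralism could also move either way, as pairs both enter and leave it.

The overall shift should appear with and without oxygen, although its size may differ and will depend on how many gains clear your threshold. A six-by-six table of each pair's class under the two methods, made separately for each oxygen condition, will show which transitions account for it.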